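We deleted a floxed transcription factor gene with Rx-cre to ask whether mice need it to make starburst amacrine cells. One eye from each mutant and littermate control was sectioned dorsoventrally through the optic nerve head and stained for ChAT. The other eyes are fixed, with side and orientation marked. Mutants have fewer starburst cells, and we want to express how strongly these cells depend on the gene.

The dorsoventral plane misses nasal retina, where Rx-cre can delete completely while remaining patchy elsewhere.

Suppose a region normally holds N cells, a fraction r recombines, and deletion cell-autonomously eliminates a fraction L of those. Then N(1 − rL) remain, so observed loss equals rL. It reveals L only where r approaches one.

Therefore, wholemount the marked eyes and map the target protein, since the nasal bias rests on one colony. Report fully deleted nasal fields separately against matched controls. Co-stain surviving starburst cells: if adults normally express the protein, positive survivors escaped deletion.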